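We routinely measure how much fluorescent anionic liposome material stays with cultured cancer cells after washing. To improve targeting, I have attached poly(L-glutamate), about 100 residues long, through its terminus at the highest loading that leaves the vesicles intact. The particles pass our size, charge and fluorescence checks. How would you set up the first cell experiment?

Prepare for a weaker signal, and make enough for roughly ten times your normal dose plus a pilot. At that density, end-attached poly(L-glutamate) can act as a shield, probably by forming a hydrated brush. Your quality checks would not reveal the lost binding, and a single run at the normal dose could look like failed labelling.

Include untreated cells and bare liposomes at the normal dose. Alongside them, test the new particles at 1, 3, 10 and 20 times that dose. Remove autofluorescence from each reading, adjust for brightness and calculate r = (coated signal/dose)/(bare signal/dose), using only the linear range.

The matching dose is approximately your normal dose divided by r. Expect r near 0.1, though this comes from just one ovarian line and dose compensation is unproven. Choose the final dose by interpolation, provided viability and wash background are acceptable.

If the response levels off too early, use bare particles or adsorb the polymer over poly(L-arginine), which may give tenfold more association than bare. Measure other grafts afresh, since anchored hyaluronan can improve uptake where CD44 is abundant.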